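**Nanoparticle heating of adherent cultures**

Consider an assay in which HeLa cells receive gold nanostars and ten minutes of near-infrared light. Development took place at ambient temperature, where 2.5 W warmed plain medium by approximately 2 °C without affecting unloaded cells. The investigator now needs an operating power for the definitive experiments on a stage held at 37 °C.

The ambient setting should be presumed damaging. Warm cultures have little margin before heat injury and may tolerate three- to fivefold less power. A thermal dose computed from the medium can wrongly indicate safety, possibly because the illuminated layer is hotter.

Titrate unloaded cells on the heated stage from one tenth of the former power, here 0.25 to 1.5 W in 0.25 W steps. Choose a setting below the first decline that preserves 90% viability at 24 hours against equally warmed, unirradiated controls. Supporting evidence is limited, so verify every line and apparatus.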